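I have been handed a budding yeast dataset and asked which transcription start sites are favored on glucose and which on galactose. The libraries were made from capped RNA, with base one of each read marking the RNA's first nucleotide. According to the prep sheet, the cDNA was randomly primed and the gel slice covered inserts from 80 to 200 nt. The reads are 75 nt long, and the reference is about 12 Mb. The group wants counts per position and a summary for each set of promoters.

It is tempting to reason that a 75-nt read cannot get through an 80-nt insert. But the sheet only tells me where someone cut. Shorter molecules can travel with the slice, and I could have adapter in something like half the reads. Feeding those straight to an end-to-end aligner would selectively erase sites with short inserts.

So my first job is a histogram of 3′ adapter positions for each sample. I'll ask for the primer tail, because the default quality report may not recognize it. Failing that, I can find it as the sequence that keeps appearing after yeast-matching prefixes.

Next I'll trim at the 3′ side only, save the lengths, and align end-to-end, including reads that had no adapter. If adapter proves scarce and nearly everything maps intact, no rescue is needed. Otherwise I'll peel bases off the unaligned reads one by one, accepting the longest 5′ prefix that matches exactly.

I need a stopping point. Random hits number about 2G/4^k, so with G at 12 million I get 1.4 for a 12-base prefix and about 0.006 for a 16-base one. I'll start at 16, adjust according to how often shuffled reads map, and list shorter matches as provisional.

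The counts must stay divided by length, since the promoters behind short inserts may differ from those behind long ones. I'll record strand-specific 5′ positions for full-length reads, adapter-confirmed short inserts and remaining prefixes. That last group can't be called short, because a miscalled base or mispriming also ends a match. Reads with n equal placements get 1/n at each.

For the summaries, I'll compute (promoter-set reads / mapped reads) / (set length / G) within each length, alongside non-promoter controls. Even coverage would give 1. Any sugar effect should survive using only unique hits, with adapter required for short inserts.

Before sending anything, I'll verify that the added alignments agree with the number of mappable adapter-containing reads and land on annotated starts. I'll also mention that, with random priming, a short insert does not prove a short RNA.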